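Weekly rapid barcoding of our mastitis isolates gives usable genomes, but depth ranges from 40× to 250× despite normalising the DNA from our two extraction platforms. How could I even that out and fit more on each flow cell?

I would check for a platform effect, then pool according to past yield. The likeliest cause is that equal masses from the two platforms tagment differently, because of salt carryover, elution buffer or fragment length. Two to threefold variation is normal with rapid barcoding, so aim for that.

First plot bases per barcode against platform and species for recent runs. A platform split suggests purity or length, and you can test a 1× bead cleanup, eluted in 10 mM Tris, on a few paired samples, adopting it only if it helps. A species split may just be genome size, since E. coli needs about twice the data of staphylococci or streptococci. Group similar genomes or pool proportionally more of the larger ones. Random scatter suggests measurement or pipetting error, so use fluorometry, mix viscous DNA thoroughly and avoid volumes below 2 µl.

If either platform is a Qiagen EZ1, its elution buffer may inhibit tagmentation, and normalising by mass adds more buffer from dilute extracts. With SQK-RBK004, try 2 µl of eluate plus 5.5 µl of water, as about 125 ng can suffice. That limit is approximate, so compare a few volumes, especially with newer kits.

Otherwise keep input at the amount specified for your kit version, and adjust pooling volumes after barcoding, for example halving those from groups that consistently yield double.

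Once the spread narrows, add about a quarter more isolates at a time, aiming for a mean of 80 to 100× so the weakest stay near 40×. At that mean, 10 Gb supports roughly 35 to 45 genomes of 2.8 Mb. Repeat the occasional straggler the next week and merge its reads, which is cheaper than oversequencing everything.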